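A hasty reader of a poor nickel-column yield might decide that the bacteria made little protein. Yet proteins fused to positively charged peptides can be present, soluble and still run through the column. The histidine tag by which they should be caught is possibly hidden, and incubation with a mild detergent improves capture.

A blank blot invites a similar error. Protein assemblies that survive the gel's detergent can conceal an attached phosphate from its antibody, presumably through leftover structure, until the subunits are separated. In each case, the condition of the sample determines whether one small recognition site is available, and failed binding passes for absence.

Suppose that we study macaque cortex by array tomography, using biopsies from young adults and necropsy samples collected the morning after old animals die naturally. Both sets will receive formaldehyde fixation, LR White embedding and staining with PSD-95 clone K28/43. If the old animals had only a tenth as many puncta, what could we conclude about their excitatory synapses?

Again a single site must report on samples with different histories, and any history that covers or changes it will lower the count. The PSD-95 epitope is the counterpart of the tag or phosphate. In embedded human autopsy cortex, K28/43 loses nearly all specific labeling while its siblings still find synapses, possibly through a postmortem change to that epitope. For macaques this is a suspicion, but enough to prevent our blaming age.

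The remedy differs from the biochemical cases, because sections must keep their structure and removing resin damages it. Change the antibody first. Titrate K28/77, K28/74 and K28/37 beside K28/43 on serial 70 nm sections from several animals in each group. Look for puncta that persist through at least two sections and adjoin synapsin. If only K28/43 collapses in necropsy tissue, its count cannot be read as synapse loss. Recount both groups with one validated clone, and confirm any remaining deficit with another.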